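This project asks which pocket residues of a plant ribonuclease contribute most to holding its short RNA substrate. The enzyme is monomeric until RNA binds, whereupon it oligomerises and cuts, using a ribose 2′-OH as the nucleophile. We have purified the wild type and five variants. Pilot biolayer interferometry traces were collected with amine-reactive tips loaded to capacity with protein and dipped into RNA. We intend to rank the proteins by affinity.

The pilot fits will not determine the ranking. On crowded tips, neighbouring subunits can assemble and cut the RNA, and product loss is scored as dissociation. This can weaken apparent affinity many times over, so a variant that merely cuts slowly could appear to bind best.

We will first obtain fully 2′-fluoro RNA and verify by HPLC that it survives incubation with the enzyme. Wild-type tips will be prepared at six loadings by serial twofold dilution. Both RNAs will be measured at every loading, and their 1:1 KD values plotted against immobilisation signal.

Our estimate of intrinsic affinity will be the value at which native RNA levels off on sparse tips. If sensitivity fails first, we will report an upper bound on KD, with the fluorinated RNA as a surrogate whose modification may affect binding.

Support for this mechanism is limited, so we will check that the analogue is independent of loading and agrees with the plateau. Any drift will prompt checks for avidity and mass transport. Variants will then be ranked using the analogue.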